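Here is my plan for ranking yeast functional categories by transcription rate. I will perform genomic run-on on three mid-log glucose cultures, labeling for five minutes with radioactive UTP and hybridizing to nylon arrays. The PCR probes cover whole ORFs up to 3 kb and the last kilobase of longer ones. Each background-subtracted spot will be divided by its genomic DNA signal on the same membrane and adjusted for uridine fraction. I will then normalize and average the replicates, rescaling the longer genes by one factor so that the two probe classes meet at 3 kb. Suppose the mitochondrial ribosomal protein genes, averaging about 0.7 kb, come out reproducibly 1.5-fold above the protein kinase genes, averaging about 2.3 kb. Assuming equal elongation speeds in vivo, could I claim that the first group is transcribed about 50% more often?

Dividing by genomic DNA takes care of differences in the amount and length of probe on each spot, and your uridine adjustment handles base composition. Three consistent cultures, averaged over many genes, make random noise an unlikely explanation. What you have is label incorporated per unit length of probe. With equal elongation speeds, that tracks transcription frequency provided a kilobase reports polymerase traffic equally well wherever it lies in a gene.

Your two groups sample quite different positions, though. A 0.7 kb probe sees only DNA near the promoter, while most of a 2.3 kb probe lies farther downstream. Polymerases near the start may differ in how well they resume or how far they extend in permeabilized cells, and they also move across probe boundaries during labeling. Equal speeds in living cells do not guarantee even labeling in that reaction. Any extra signal near the start counts for more when averaged over a short gene.

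Why should the two probe classes need rescaling at 3 kb? If labeling were even along genes, the last kilobase and the whole ORF should already agree after your corrections. A step there would suggest that probe position or size still matters. Multiplying the longer genes by one factor hides the step but leaves any trend below 3 kb, where most of your comparison lies.

The effect need not be extreme. Suppose every gene had extra signal near its start equivalent to 0.65 kb of ordinary labeling. Your short genes would be inflated about 1.9-fold and your kinases about 1.3-fold, giving a ratio of 1.5 with identical transcription frequencies. Every replicate would reproduce it. I do not know that your bias is that large, and short genes may really be transcribed more often, but this design cannot separate those explanations.

I would not claim the 50%. Compare each category with other genes of matching length, using only whole-ORF probes, and report whether it stands out from them. That may remove some real biology, but it gives you a ranking you can defend.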